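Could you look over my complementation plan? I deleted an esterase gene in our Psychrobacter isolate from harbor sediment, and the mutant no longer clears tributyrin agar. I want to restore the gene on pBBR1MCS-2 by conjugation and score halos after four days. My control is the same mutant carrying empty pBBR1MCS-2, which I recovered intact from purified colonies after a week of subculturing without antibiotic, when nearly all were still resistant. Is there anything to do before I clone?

Go ahead with pBBR1MCS-2. It can fail to replicate in some Psychrobacter strains, so an untested recipient would call for a shuttle with a native Psychrobacter replicon, tried empty first. Laboratories report mixed results, which makes checking your own strain decisive. Your control has already done that, since the mutant kept intact plasmid without selection for longer than your assay lasts.

Clone the gene with its promoter, mate it in, and confirm the construct in purified transconjugants. Then compare their halos with those of the wild type and mutant, each carrying empty vector.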